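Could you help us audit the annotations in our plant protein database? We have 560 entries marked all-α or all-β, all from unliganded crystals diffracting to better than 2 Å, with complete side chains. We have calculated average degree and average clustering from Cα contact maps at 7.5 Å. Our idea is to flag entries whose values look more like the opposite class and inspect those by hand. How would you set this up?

Recalculate the contact maps before you flag anything. At 7.5 Å the classes overlap so heavily that you would be inspecting many correct entries. Your two statistics become informative around 5.5 Å, apparently because that reach completes triangles within helical turns but few within sheets.

First, make unweighted maps at a series of thresholds from 5.0 to 8.5 Å, including every tenth of an ångström from 5 to 6 Å. Leave adjacent residues linked. This step matters most, since separation only appears under about 6 Å and breaks down at 5.0 Å, where hardly any triangles survive. Whole-ångström steps would skip it.

Second, recompute both statistics. Average degree is twice the link count divided by the residue count. For clustering, take each residue's d partners, count the t links between them, and average 2t/[d(d−1)] across the protein, entering zero if d is less than two.

Third, divide the database by family. Fit a two-variable logistic regression at each threshold, choose the threshold within the training portion, and obtain accuracy for each class from the remainder. Rotate the portions so that every entry gets a prediction from a model that never saw its family. Record which thresholds succeed and which overlap.

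Fourth, use your side chains to build a less delicate version. Allow links solely for sequence neighbours, donors and acceptors within 3.8 Å (backbone or side chain), side-chain carbons of two hydrophobic residues within 5.0 Å, oppositely charged side-chain N and O within 6.0 Å, and disulfide sulfurs within 2.2 Å. Expect helical proteins to score higher on both statistics. The hydrogen-bond distance deserves attention first, while the hydrophobic one matters little. Indiscriminate heavy-atom contacts lose the separation.

Finally, inspect the disagreements without relabelling automatically. Some will be classifier errors, and a mixed α/β or α+β protein can fall on either side.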